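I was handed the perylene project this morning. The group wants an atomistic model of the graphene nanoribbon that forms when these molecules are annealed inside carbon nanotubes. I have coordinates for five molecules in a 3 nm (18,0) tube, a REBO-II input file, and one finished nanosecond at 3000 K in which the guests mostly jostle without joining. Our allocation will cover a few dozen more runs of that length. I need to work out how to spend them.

What I most need to get right is how far to weaken the C–H bonds. At the standard 4.53 eV, hydrogen stays put and prevents fusion, and extra heat would destabilize the tube. Stripping it quickly is tempting, but I need it afterward to cap the edges and hold the sheet flat. Cutting 1 eV or more would probably give me a cage or the start of an inner tube. I will aim for 3.7–4.0 eV.

First, I will edit just the exponent of the C–H attraction, taking β from 1.4344 to 1.54 Å⁻¹, which gives about 3.8 eV. Released hydrogen stays in the box so it can reattach. If I try any other edit, I must find the well depth of V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr) with the C–H parameters. Even taking 20% off B overshoots, to about 3.2 eV.

Next comes the cell. My 100 guest carbons already give the right loading of about 33 per nanometer. I will keep the tube flexible and periodic, with Lennard-Jones terms between wall and guest carbons (ε = 0.00284 eV, σ = 3.4 Å).

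Each run will be NVT, with a 0.1 fs step and 0.01 ps damping. I will ramp at 100 K/ps to 3000 K, hold for 1 ns and minimize.

The allocation goes on β = 1.50 through 1.57, spaced by 0.01, because the useful range may be only 0.01–0.02 wide. The effect of packing is untested, so I will use three arrangements.

Finally, I will pick a product that is both rich in hexagons and flat, with guest atoms averaging about 0.6–0.8 Å from their best-fit plane. I will view it and look for roughly 26–31 carbon-bound hydrogens. Hydrogen-rich fragments mean I raise β, while bare, curled carbon means I lower it. If nothing fuses, I will rerun without hydrogen, where fused rings would implicate C–H chemistry.

My write-up must say that this catalyst-free model was tuned to a known product and establishes neither kinetics, mechanism nor a preference for ribbons.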